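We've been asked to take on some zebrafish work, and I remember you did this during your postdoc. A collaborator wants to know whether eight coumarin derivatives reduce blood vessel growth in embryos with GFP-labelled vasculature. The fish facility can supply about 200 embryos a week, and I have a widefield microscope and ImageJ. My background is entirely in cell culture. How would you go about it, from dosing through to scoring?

I'd treat embryos overnight and score the intersegmental vessels of the trunk at 48 hours post fertilisation (hpf). They form a regular ladder, so defects are easy to see on a widefield microscope.

1. Ask the facility about approvals and a handling lesson. Keep embryos in E3 medium at 28.5 °C, and expect to lose some as unfertilised or GFP negative.
2. Start dosing at about 20 hpf, just before the vessels sprout. Remove the chorions with fine forceps and place one embryo per well in 200 µL in a 96-well plate, using a wide-bore glass pipette. Starting at 24 hpf also works if you're consistent.
3. In week one, test each compound at 3, 10 and 30 µM with five embryos per dose, keeping DMSO at 0.5% throughout. Add 15 vehicle embryos and 15 with a VEGFR inhibitor, such as 0.5 µM axitinib. That uses 150.
4. At 48 hpf, record survival, heartbeat, oedema, body length and curvature. Vessel loss is only convincing in otherwise fairly normal embryos, because developmental delay also shortens vessels.
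5. Anaesthetise in 0.016% tricaine and lay each embryo on its side in 3% methylcellulose. Image the trunk above the yolk extension at 5x or 10x with fixed exposure.
6. Blind the filenames and score the same ten vessels as complete, partial or absent. Measure their lengths with ImageJ's segmented line tool and average them, giving one value per embryo.
7. Retest actives at five doses with 12 to 15 embryos each, on three independent clutches. Your supply covers about two compounds per weekly run.

Many coumarins fluoresce, so rinse before imaging and check a few treated GFP-negative embryos. Look for precipitate too, since an inactive compound may never have got in. If early treatment disrupts development, dose at 48 hpf and score the subintestinal vessels at 72 hpf instead. Practise on a spare clutch first, as mounting embryos straight is the fiddliest part.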